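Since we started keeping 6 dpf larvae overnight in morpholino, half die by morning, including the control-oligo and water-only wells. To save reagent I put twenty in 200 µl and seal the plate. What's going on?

They are most likely suffocating. Twenty larvae in 200 µl have only 10 µl each, and the seal restricts oxygen replacement while carbon dioxide and ammonia accumulate. Deaths in water alone show that the morpholino is not the main cause.

1. Fix crowding and air exchange first. Start with five larvae in 500 µl in a 24-well plate, under a loose lid in a humid box at 28 °C.
2. Check the medium. If "water" means deionised water, switch to E3 buffered to about pH 7.2 with 5 to 10 mM HEPES. Rinse away food and debris before loading.
3. Look for heat or evaporation if deaths cluster by position. Measure the temperature at the shelf and fill the outer wells with water.

Run one night without oligo, comparing twenty and two larvae per 200 µl, each sealed and unsealed, with siblings in a normal dish. That separates the effects of crowding and sealing. Survival should be nearly complete at low density. If the dish fish also die, investigate the clutch and medium.

To save reagent, use fewer larvae or test a shorter exposure, and find the smallest safe volume with plain medium first. Repeat any measurements made on survivors, since that much stress can alter both gene expression and gut function.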